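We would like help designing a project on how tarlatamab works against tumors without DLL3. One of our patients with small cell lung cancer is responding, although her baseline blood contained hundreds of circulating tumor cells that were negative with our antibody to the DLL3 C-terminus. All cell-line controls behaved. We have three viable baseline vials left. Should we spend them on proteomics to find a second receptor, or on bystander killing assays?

Use those vials first to establish whether DLL3 is really missing, since both projects assume so. Your antibody reads the cytoplasmic tail, which splicing may alter while preserving tarlatamab's extracellular site. Control lines would never flag that. This explanation is tentative but testable.

Stain unpermeabilized cells for the extracellular domain, then amplify and sequence the tail-encoding RNA beside a positive line. Surface DLL3 with altered splicing would suggest ordinary target binding. Pursue other mechanisms if both stains are negative and transcript is minimal, remembering unsampled tumor sites. Until then, label her sample "cytoplasmic epitope not detected".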